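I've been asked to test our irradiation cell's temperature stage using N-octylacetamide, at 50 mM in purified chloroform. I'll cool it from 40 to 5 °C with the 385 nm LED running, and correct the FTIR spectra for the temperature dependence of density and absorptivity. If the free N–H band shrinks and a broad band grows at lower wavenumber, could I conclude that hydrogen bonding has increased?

I'd be measuring bonding by difference, so any other drain on the band would inflate my answer. An illuminated amide in chloroform brings triarylamines to mind. There, a little radical cation alters the spectra of far more molecules, apparently through mixed-valence aggregates, and even produces bands resembling bonded amide. Free N–H loss then sets only an upper limit.

That chemistry needs something to absorb the light and give up an electron. My compound is a saturated amide with no triarylamine core, and neither it nor the solvent absorbs at 385 nm.

So yes, I could conclude that bonding has increased. I'll integrate the free band and convert its loss to a bonded fraction as usual.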